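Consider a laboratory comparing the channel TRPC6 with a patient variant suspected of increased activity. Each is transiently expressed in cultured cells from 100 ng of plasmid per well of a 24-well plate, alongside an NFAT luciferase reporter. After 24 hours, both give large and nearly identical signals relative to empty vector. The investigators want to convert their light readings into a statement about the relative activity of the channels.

The telling detail is that wild type already induces strongly, so little headroom may remain. Let its input, x, equal activity per molecule times abundance, which grows with dose and time. An equally abundant mutant supplies rx. As an illustrative model, write fold induction as

F = 1 + Mx/(K + x),

where M is the maximum increase and K is the half-maximal input. Then

(Fmut − 1)/(Fwt − 1) = r(K + x)/(K + rx).

For large x, this approaches one even if r is three. For small x, it approaches r. We must therefore shrink x.

Lyse about 9 hours after transfection, even though signaling is indirect, or titrate at 24 hours in doublings from 6 ng, keeping reporter and total DNA fixed. Divide signals by time-matched empty vector to obtain F. Report Fmut/Fwt for each time and dose, relying on conditions where both clearly exceed baseline and still rise. Verify equal abundance there by immunoblot.

The model identifies neither the limiting step nor the best hour. Nine hours is thinly tested, so check neighboring times.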